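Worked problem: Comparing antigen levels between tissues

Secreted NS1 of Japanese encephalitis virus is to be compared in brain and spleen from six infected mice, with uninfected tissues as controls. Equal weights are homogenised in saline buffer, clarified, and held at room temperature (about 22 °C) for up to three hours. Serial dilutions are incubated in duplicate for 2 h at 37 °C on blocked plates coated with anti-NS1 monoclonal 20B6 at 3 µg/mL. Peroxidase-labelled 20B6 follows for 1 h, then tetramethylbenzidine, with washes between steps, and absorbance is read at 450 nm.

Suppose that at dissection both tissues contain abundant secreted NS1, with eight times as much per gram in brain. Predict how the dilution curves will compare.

Using 20B6 for both capture and detection requires at least two copies of its epitope per particle. Secreted NS1 provides these because it is assembled from dimers. Could three hours at room temperature split them into undetectable monomers? The dimers are very stable, and separating them takes harsh treatment such as boiling, so saline at 22 °C will leave them intact. Signal should therefore follow NS1 concentration in both tissues.

Both infected tissues will give strong signals that fall with dilution, while uninfected controls stay near background. The curves will be roughly parallel and may share a saturated plateau, with brain needing about eightfold more dilution (three twofold steps) to reach the same absorbance as spleen.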